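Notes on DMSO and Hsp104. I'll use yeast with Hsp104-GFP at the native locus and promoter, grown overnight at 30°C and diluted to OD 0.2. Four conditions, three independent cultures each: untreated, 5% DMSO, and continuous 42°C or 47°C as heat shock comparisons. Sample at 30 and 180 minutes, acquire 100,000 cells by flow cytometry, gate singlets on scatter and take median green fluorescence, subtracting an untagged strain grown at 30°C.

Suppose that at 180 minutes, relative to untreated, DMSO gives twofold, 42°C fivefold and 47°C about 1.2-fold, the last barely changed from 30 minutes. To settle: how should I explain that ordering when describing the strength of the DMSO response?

Heat induces Hsp104, but it also damages the machinery that reports induction. Fluorescence rises only if cells transcribe, translate and mature new Hsp104-GFP. Yeast can do this at 42°C, whereas continuous 47°C largely stops translation and should kill most cells within three hours. Dead cells still pass a singlet gate, so a flat 1.2-fold probably reflects pre-existing GFP plus autofluorescence that the 30°C blank misses.

The overnight culture also carries over accumulated Hsp104, which untreated cells dilute by dividing. DMSO slows growth and could raise the ratio through retention. Explaining the whole twofold would require about one lost doubling in three hours, which is a lot for 5% DMSO, although a partial contribution is plausible. Starting from sustained log phase and recording time-zero fluorescence and OD would separate these effects.

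The ordering therefore reflects capacity to accumulate reporter and cannot rank stress severity. DMSO is best described as giving a moderate, twofold increase, about a quarter of the increase above baseline at 42°C. The 47°C condition should be excluded as a benchmark and reported as probable expression failure and death, checked by plating and a heated untagged control.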